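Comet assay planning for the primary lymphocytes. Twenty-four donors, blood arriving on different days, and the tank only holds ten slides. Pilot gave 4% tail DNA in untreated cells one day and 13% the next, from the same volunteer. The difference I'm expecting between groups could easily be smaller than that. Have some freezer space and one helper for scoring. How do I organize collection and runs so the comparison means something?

Freeze cells as they arrive, then run balanced batches, since your pilot suggests handling or run variation could swamp the effect.

- Standardize collection time and processing delay. Freeze several aliquots per donor slowly in 90% serum with 10% DMSO at -80°C, and pilot the thaw first.
- Freeze reference aliquots from one bleed, both untreated and damaged.
- Run six batches of four donors, two per group, with duplicate slides plus both references. Randomize tank positions.
- Fix the lysis time, unwinding, voltage, buffer volume and temperature, and repeat runs whose references fall outside preset limits.
- Code the slides and score 50 comets each, with one scorer throughout or one duplicate each.

Average the two slide medians per donor, and include run as a blocking factor in the analysis.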